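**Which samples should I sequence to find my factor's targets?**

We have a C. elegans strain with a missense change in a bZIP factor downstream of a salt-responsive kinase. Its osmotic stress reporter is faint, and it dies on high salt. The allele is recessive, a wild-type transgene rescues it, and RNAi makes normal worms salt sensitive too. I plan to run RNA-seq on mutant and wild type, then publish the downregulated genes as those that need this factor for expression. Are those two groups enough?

**Best answer**

No, because your list assumes the mutant behaves like a knockout. Some factors repress until a kinase turns them into activators. One jammed in the repressing state can be recessive and rescuable, and it kills on salt just as RNAi does, since both prevent induction. Your downregulated genes could then include many that are expressed perfectly well without the factor.

Before paying for libraries, feed RNAi against the factor to the mutant itself and to wild type, each with an empty-vector control. Score fluorescence separately from survival. If the mutant brightens, its protein was holding expression down. Survival should recover only toward the null level. No change is informative only if you have verified knockdown.

Then build the sequencing around nulls, ideally two independent ones, and wild type, each with and without salt. Genes that lose induction in the nulls need the factor for that response, directly or indirectly. Normal resting expression doesn't exclude repression, which resting kinase activity may already relieve. Keep the missense strain as a separate group, and call it loss of function only if it is nowhere worse than the nulls and effective knockdown fails to revert it.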